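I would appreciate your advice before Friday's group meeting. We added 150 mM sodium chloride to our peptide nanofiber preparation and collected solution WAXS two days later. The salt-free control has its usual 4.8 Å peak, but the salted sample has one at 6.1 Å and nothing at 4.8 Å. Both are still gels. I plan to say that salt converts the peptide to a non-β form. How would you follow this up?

Hold that claim, because β-sheet fibrils can pack in ways that give no 4.8 Å reflection. Your 6.1 Å peak might be the sheet stacking distance, despite lying below the usual 8–12 Å, although that assignment is unproven. Record amide I infrared in D₂O after removing trifluoroacetate, matching salt, concentration, acidity, counterion and age. A strong, narrow band near 1620 cm⁻¹, together with fibrils in cryo-electron microscopy, would mean differently packed β-sheets. On Friday, say that salt changes the packing and that β-sheets remain possible.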